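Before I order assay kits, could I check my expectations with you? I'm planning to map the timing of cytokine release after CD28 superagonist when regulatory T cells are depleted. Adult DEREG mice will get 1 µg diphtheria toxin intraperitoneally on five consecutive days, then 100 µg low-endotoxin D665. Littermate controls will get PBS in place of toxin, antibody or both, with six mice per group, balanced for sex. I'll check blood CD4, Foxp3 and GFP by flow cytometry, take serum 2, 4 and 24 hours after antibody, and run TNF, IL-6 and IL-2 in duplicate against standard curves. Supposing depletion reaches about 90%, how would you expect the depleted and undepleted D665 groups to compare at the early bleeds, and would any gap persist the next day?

My first expectation is a much larger early burst in the depleted mice. D665 stimulates both conventional and regulatory T cells, and the regulatory cells normally restrain the response and consume IL-2. With about 90% gone, TNF, IL-6 and IL-2 should be clearly higher at 2 and 4 hours, with TNF probably peaking first, while undepleted mice show little rise. These cytokines clear quickly, so by 24 hours I'd expect levels near baseline and little remaining gap.

Could five days of toxin produce that difference by itself? It would have to cause substantial inflammation, yet mouse cells lacking the introduced receptor are highly resistant to it. Your toxin-only group will also reveal any raised background at each bleed. That group wouldn't expose silent priming, but mild nonspecific priming is a poor explanation for a sharp, antibody-dependent surge that includes IL-2, a T-cell product.

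So the first expectation holds, and I'd order the kits. You should see a clear gap at 2 and 4 hours that has largely closed the next day.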